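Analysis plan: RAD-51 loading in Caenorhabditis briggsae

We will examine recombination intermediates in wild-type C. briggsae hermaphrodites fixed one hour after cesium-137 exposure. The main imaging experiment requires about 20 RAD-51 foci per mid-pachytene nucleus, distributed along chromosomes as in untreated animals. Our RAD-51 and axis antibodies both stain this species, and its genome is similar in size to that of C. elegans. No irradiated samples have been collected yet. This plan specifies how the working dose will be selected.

The dose will be interpolated from focus counts made in C. briggsae. Borrowing the conventional 2 to 2.3 breaks per nucleus per Gy would suggest 9 to 10 Gy, but even in C. elegans that yield predicts about three times as many induced foci as appear.

1. We will take a provisional value from the C. elegans relation, dose in Gy ≈ (target foci − 5) / 0.7, giving about 21 Gy. This relation rests on one laboratory's work at roughly 10 to 30 Gy. Other labs' results are mixed, and it may not transfer between species, so it serves only to center our own check.

2. The pilot will cover 0, 10, 20, 30 and 45 Gy. Animals will be exposed at the age equivalent to 22 to 24 hours after L4 in C. elegans and fixed after one hour. Each dose will contribute six or more gonads across two biological replicates.

3. Scoring will be confined to mid-pachytene, because the response varies with stage. Very heavily stained apoptotic nuclei will be excluded.

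4. Foci will be counted in deconvolved three-dimensional stacks with sections 0.2 micrometers apart. A continuous track will count as its length divided by the mean single-focus diameter.

5. We will plot mean counts against dose, read off the dose for 20 foci, and repeat that exposure on an independent batch. Counts far below the predicted break number will not alone justify rejecting a slide.

6. Traced axes will be split into thirds and focus positions compared with those in unirradiated C. briggsae. We will favor 30 Gy or less, since C. elegans keeps its normal enrichment in the outer thirds in that range but loses it by about 60 Gy.

Results will be expressed as foci per nucleus, since their relation to break numbers is unresolved. Any change of strain, recovery time or imaging method will trigger recalibration.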